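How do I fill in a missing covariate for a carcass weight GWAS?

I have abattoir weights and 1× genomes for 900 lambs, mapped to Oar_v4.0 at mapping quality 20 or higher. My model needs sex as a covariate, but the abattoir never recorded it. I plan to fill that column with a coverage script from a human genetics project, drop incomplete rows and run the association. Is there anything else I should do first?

Reset the script's cutoffs, or you could discard most of your females. On Oar_v4.0, X coverage divided by autosomal coverage (Rx) runs near 0.74 in ewes and 0.42 in rams, however deeply you sequence. Human scripts require females to clear 0.80.

Plot your lambs' Rx values, confirm two clusters, and put both cutoffs between them. Try XX when Rx − 1.96 × SE exceeds 0.65 and XY when Rx + 1.96 × SE is under 0.50, leaving others blank. These are only starting values, so test some known-sex sheep before fitting your model.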